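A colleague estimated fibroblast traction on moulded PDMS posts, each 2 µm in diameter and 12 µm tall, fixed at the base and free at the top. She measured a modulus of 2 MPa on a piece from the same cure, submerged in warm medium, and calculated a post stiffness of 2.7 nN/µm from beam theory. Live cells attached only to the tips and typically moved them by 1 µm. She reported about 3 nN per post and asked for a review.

The calculation is appropriate. Stiffness derived from a modulus becomes unreliable for slender printed IP-PDMS spans held at both ends. Those can be about six times softer wet than dry, yet remain three to eight times stiffer than models without prestress suggest. Shrinkage tension trapped between the anchors is a plausible, though unproven, reason.

Her posts have free tops, so shrinkage simply shortens them without stretching them between supports. Her modulus also comes from material under culture conditions. Ordinary cantilever theory can therefore be used as it normally is.

For a round post, I = πd⁴/64 and k = 3EI/L³. Her dimensions give 0.0027 N/m, and F = kδ gives 2.7 nN for a 1 µm movement. The load acts at the tip and the movement is small relative to the height, as the formula requires.

She should include the usual uncertainties, particularly the diameter, which enters to the fourth power, and the slight give of the base. The reported value of about 3 nN per post can stay.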